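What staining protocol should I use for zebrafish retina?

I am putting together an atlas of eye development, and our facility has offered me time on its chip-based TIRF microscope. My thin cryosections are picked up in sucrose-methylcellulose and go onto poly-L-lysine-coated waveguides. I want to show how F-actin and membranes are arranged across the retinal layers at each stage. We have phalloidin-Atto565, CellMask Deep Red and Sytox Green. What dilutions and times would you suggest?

The choice that matters most is to keep phalloidin and CellMask on different sections. Used together on a waveguide, they leave dense, bright dots of actin label that could end up in your atlas as anatomy. The light penetrates only about 150 nm, making anything on the surface conspicuous. Phalloidin without membrane dye does not do this, and both the Atto565 and Atto647N versions are affected, so changing between them solves nothing.

1. Collect consecutive sections on two chips, and keep all their liquids apart.
2. Wash three times for 10 minutes in PBS at 37 °C, since leftover sucrose-methylcellulose hides binding sites. Revisit this wash first if labeling is inconsistent. For some preparations, 20 minutes at 0 °C works.
3. Apply phalloidin at roughly 1:100 to the first chip and CellMask at 1:2,000 to the second. Use PBS and allow 15 minutes at room temperature, followed by two 5-minute washes.
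4. Give both Sytox Green at 1:500 for 10 minutes, wash twice more and mount. The nuclear layers will help you match the images, and this stain is compatible with phalloidin.
5. Before capturing membranes, send light through the waveguide until the area outside the retina stops dimming. CellMask binds the chip, as do DiI and DiO, and this bleaches down that background. The tissue signal left over usually holds for more than five minutes.
6. On the actin chip, confirm that the empty waveguide has no dots and that labeling follows known features, such as the plexiform layers.

You will be able to compare layers this way, although fine colocalization is beyond what neighboring sections can show.

The evidence is slim and the mechanism unknown, and neither blocking nor reversing the staining order is a proven fix. To check in your own hands, co-stain a spare section and image it with the same settings as a phalloidin-only one. If both have dots, look for a different cause.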